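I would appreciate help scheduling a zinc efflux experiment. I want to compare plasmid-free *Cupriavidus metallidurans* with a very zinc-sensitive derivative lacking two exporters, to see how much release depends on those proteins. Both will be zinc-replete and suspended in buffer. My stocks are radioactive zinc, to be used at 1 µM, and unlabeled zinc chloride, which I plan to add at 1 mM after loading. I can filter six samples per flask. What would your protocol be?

The most important change is to cut the zinc chloride to 0.1 mM. Your parent strain, under these conditions, has an initial net tracer efflux roughly 40% lower with a 1 mM chase than with 0.1 mM. The high dose would make your reference strain look like a poorer exporter before you had even considered the deletions. It is also close to the concentration reported to halve the parent's growth, its IC50, and overload is the likely reason for the slowdown.

Here is the protocol.

1. Prepare both strains at the same cell density in the same buffer.
2. Incubate each with 1 µM radioactive zinc for 20 minutes.
3. Filter your first sample immediately before the chase to obtain the starting counts.
4. Add unlabeled zinc to 0.1 mM in both flasks.
5. Spread the other five samples across 20 minutes, with several early enough to define the initial decline.
6. Express each count as a fraction of that flask's starting count, fit the initial slope, and compare the strains.

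Do not scale the mutant's chase down to a small fraction of its own IC50. In very sensitive exporter mutants, that can bring the unlabeled zinc so close to the tracer concentration that it barely chases. Keep the large excess. A 0.1 mM chase gives measurable efflux in such mutants of this species.

That dose is far above their reported IC50, though, so a slow mutant rate could partly reflect overload as well as the missing proteins. For that reason, avoid converting the gap between the strains into a percentage of total export carried by the two exporters.

Run both strains with the hundredfold excess, and write up the comparison as net tracer loss under a 0.1 mM zinc chase.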